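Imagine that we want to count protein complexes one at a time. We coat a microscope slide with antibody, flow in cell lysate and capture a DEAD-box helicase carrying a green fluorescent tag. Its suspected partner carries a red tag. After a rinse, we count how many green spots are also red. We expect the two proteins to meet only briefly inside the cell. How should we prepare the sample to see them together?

This slide is an immunoprecipitation, so you count only what survives the rinse. Many of you would try to freeze the enzyme by changing its motif II glutamate to glutamine. That does trap Vasa with Siwi. But make the same change in DDX43 and, with no ATP added, you recover less Ago3 than with wild type. And that mutant clamps RNA when given ATP! Gripping RNA is no guarantee of gripping a partner.

So keep your helicase wild type and divide the cells. Lyse and rinse the first portion in 1 mM EDTA, leaving out magnesium and ATP. This improves recovery of both those complexes from one silkworm cell line, though your pair needs its own test. Give the second portion 5 mM magnesium acetate, and the third magnesium plus ATP or AMP-PNP. You need that third portion because some partners bind only with nucleotide, while others are driven off by it.

For each buffer, run a control channel coated with nonspecific IgG. Then collect your data in whichever gives the most red signal above background per captured helicase.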